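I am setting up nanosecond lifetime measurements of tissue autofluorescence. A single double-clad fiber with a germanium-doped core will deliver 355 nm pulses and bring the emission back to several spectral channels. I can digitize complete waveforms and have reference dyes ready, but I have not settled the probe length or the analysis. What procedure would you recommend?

Design the probe so that its own fluorescence fades before the tissue signal returns. Their spectra overlap, which defeats filtering, but cladding launch confines most fiber emission to a burst from the launch end.

1. Couple into the inner cladding, avoiding the core as far as possible.
2. Try 1.6 m of fiber. Tissue light lags by 2nL/c, with group index n, length L and light speed c, giving about 16 ns. A burst supplying a tenth of the signal would therefore shorten an ungated lifetime by about 1.6 ns.
3. Record saline and a sample. Start a gate in the valley preceding the pulse unique to the sample, and retain five to seven lifetimes.
4. Remove the baseline and evaluate τ = ΣtI(t)/ΣI(t) − t₀ on the gated signal I(t). Set each channel's t₀ so that a known dye reads correctly.
5. Make sure the burst does not saturate the detector, then test an independent standard.

This rests on one system, so confirm that your gated blank is flat. If it still decays, add fiber or subtract it. Avoid fluorescent glue at the tip, since its light arrives with the tissue's.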